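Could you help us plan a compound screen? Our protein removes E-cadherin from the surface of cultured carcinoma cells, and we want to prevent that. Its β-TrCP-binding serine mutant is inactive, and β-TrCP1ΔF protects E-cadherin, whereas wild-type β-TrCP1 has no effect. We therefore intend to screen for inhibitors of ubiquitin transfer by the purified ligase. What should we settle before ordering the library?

Settle whether the ligase is your target. Your mutant and fragment disable the same docking site, which another partner might use. The inert control cannot exclude this, because equal expression need not mean equal occupancy. You could find excellent enzyme inhibitors that never protect E-cadherin.

1. Make cells lacking both β-TrCP1 and β-TrCP2, and a derivative with full-length receptor restored.
2. Introduce empty vector, your protein or its serine mutant into these and the parental cells.
3. Divide surface E-cadherin by the same line's empty-vector value, since losing the ligase can move the baseline.

Order the library if knockout erases the difference between protein and mutant and add-back recovers it. If a large difference remains, look for other motif partners first.

Do not cancel the screen merely because the effect withstands siRNA. The action of HIV-1 Vpu against tetherin can withstand it too, although knockout can remove nearly all the motif-dependent part. That case remains contested and may not generalize, so run the test in your carcinoma line.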